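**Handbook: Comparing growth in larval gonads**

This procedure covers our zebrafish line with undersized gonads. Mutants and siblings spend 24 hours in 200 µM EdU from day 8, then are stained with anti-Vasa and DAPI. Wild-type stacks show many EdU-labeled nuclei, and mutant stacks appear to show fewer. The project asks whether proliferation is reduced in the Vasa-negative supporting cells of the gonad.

1. Confirm the target population. EdU immersion can miss dividing larval germ cells despite labeled soma, making amplified phospho-histone H3 staining preferable for them. That problem varies among labs, so check any germline negatives against cell counts. Our targets are somatic and label well, so proceed with EdU.
2. Count each Vasa-negative gonadal nucleus once, because nuclei can span optical sections.
3. Calculate 100 × EdU-positive somatic cells / all somatic cells, which adjusts for gonad size.
4. Compare stage-matched genotypes with larvae as replicates, since cells within an animal are not independent.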